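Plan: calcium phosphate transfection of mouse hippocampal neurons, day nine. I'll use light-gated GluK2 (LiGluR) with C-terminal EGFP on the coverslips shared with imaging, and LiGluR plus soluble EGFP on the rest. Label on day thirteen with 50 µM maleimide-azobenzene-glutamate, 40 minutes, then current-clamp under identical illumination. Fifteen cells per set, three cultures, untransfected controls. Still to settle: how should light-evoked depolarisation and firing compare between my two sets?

If I ended up wrongly treating these sets as equivalent, what would my untransfected controls have missed? The obvious candidate is the tag. EGFP could mask GluK2's C-terminal PDZ-binding motif and alter anchoring or surface expression. However, MAG attachment and glutamate binding are extracellular, and GluK2 generally remains functional with this fusion. I'm illuminating overexpressed receptors across the cell, so altered synaptic placement matters little. Surface current would probably need to change roughly twofold to stand out against the variation between transfected neurons, and I have no particular reason to expect that.

I could also patch a cell that took up soluble EGFP without LiGluR. Plasmids in the same calcium phosphate precipitate usually enter together, though, so that should produce only an occasional nonresponder.

I therefore expect similar responses in both sets: depolarisation under near-380 nm light, firing wherever it reaches threshold, and reversal under near-500 nm light, with essentially no response in untransfected cells. I'd start each recording from the same membrane potential after a green pulse, which also resets any switching from imaging. Fifteen cells per set could support broad comparability, although a small tag effect could go undetected.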